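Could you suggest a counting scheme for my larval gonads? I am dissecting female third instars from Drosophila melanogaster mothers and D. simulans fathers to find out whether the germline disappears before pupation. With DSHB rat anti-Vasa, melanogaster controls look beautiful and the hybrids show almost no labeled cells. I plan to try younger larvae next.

The simulans father matters here, because your monoclonal cannot recognize his species' Vasa. In adult hybrids, that can be the only detectable Vasa from germarium through stage 3, making occupied germaria appear vacant. Whether larvae behave similarly needs checking before you go younger.

Find an antibody that stains larval germ cells of both parental species, then apply it alongside the monoclonal. Set exposure on hybrid gonads and count cells in the cross-reactive channel. Any cells labeled only there are ones you were missing. For now, record your negatives as lacking detectable melanogaster Vasa.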